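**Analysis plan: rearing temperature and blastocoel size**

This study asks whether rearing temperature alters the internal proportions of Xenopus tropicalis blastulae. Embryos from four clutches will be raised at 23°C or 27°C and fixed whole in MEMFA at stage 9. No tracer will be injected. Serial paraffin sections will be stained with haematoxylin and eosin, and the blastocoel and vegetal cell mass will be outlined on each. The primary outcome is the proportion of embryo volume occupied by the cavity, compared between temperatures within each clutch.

Lost yolk could be mistaken for cavity, so **clearing will run overnight**. The brief clearing customary for small specimens may leave alcohol in yolk and exclude wax. After 24 hours in 70% ethanol and one hour each in absolute ethanol and isopropanol, embryos will receive 12–16 hours in pure xylene, then one hour in paraffin at 65°C. Despite xylene's reputation for causing brittleness, this reportedly improves sectioning of early Xenopus embryos. Because support is qualitative, spare siblings will first be checked for retained yolk, intact blastocoel roofs and satisfactory staining.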